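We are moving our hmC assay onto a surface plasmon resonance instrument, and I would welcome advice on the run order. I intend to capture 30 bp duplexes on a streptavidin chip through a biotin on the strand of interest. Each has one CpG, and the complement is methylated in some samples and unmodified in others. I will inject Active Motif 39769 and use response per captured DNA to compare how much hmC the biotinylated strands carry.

Strip off the complements before injecting antibody. On short duplexes this polyclonal binds hmC facing mC or hmC, yet barely binds hmC facing C, so samples with unmodified complements would read falsely low. An mC/mC reference surface would not reveal this, because it hardly binds either.

After capture, denature the DNA with pulses of 50 mM NaOH until the baseline stops falling, letting the flow carry the released strands away. Re-equilibrate in running buffer, inject the antibody, and compare responses per amount of single strand left on the chip.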